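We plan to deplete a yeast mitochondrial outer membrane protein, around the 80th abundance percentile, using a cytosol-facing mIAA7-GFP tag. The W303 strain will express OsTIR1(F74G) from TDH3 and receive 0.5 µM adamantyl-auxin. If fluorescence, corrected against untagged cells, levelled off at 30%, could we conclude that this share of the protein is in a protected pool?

Autofluorescence would be most people's first suspect, but your untagged correction deals with that.

What concerns me is reading a limit from a single, extreme setting. When a process is driven past its best point, the procedure itself can create the apparent floor. Plasma measurements of sphingosine 1-phosphate fall as centrifugation removes platelets, then creep up with longer, harder spins, possibly because packed red cells release the lipid.

Your extreme setting is receptor expression, so you might be describing a protected pool that exists only in this strain.

You couldn't draw that conclusion yet. Receptor from the very strong TDH3 promoter can leave more target than receptor from moderate ADH1, and also increases basal degradation for some targets. With ADH1, even organelle membrane proteins of this abundance can fall by about 90% in 30 minutes and over 95% in 60. Repeat the two-hour time course with ADH1 and the weaker RNR1 promoter. If the plateau reflects excess receptor, it should drop, and only if it persists should you pursue a protected pool.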